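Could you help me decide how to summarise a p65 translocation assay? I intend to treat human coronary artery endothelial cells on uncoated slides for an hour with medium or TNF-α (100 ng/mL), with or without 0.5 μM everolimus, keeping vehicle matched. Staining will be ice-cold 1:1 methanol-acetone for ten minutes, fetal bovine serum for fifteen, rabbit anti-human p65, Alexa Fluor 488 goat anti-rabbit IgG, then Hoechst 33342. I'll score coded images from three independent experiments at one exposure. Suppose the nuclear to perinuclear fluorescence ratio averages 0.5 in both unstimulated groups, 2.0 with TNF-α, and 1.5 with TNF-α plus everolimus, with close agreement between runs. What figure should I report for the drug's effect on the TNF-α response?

I'll picture what one of these cells goes through. It sits on an uncoated slide, holding on through adsorbed serum proteins and its own matrix. If that were stressful enough to activate NF-κB or round it up, the ratio could be distorted. But both unstimulated groups sit at 0.5, with p65 mostly cytoplasmic, and TNF-α raises that fourfold. The cells are evidently resting and responsive, and everolimus alone does not move the baseline.

Then TNF-α arrives. Within minutes IκBα is degraded, p65 accumulates in the nucleus over roughly 15 to 30 minutes, and newly made IκBα begins drawing it out again. At an hour, the cell may be past its peak, so a drug that changed the timing could resemble one that changed the amplitude. A ratio of 2.0 shows that the response is still strong, however, so this only means I should attach the time point to the claim.

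Finally, cold methanol-acetone stops transport almost at once, so the cell cannot respond to the serum block or antibodies. Some soluble p65 may be extracted, but to create the drug effect, extraction would have to differ appreciably between the two stimulated groups. With identical handling and matching baselines, I see little reason to expect that.

That leaves the arithmetic. TNF-α raises the ratio by 1.5 without drug, from 0.5 to 2.0, and by 1.0 with drug, from 0.5 to 1.5. I would report that everolimus reduced the TNF-α-induced increase in the nuclear to perinuclear p65 ratio by about 33% at one hour. Comparing 1.5 directly with 2.0 gives 25%, but that includes baseline signal that is not part of the response. I would calculate the percentage within each experiment, give its mean and spread beside the four raw ratios, and describe it as a change in the ratio, which is not proportional to the number of p65 molecules imported.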